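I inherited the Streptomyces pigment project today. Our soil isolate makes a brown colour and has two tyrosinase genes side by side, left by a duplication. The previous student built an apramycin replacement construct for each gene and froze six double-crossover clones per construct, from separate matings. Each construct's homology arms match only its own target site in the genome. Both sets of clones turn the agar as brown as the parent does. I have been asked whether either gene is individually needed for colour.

The natural first move is to verify the two sets of mutants, compare them with the parent, and call each gene individually dispensable if the colour holds. I think that is right here.

I would hesitate if a single construct could recombine equally well with either member of an identical pair. In that case, a freezer full of clones might represent just one knockout, with the important copy never touched. But these arms each have one matching site, and there are clones from both constructs. The design has already determined which gene each set targets, so I have no hidden split between copies to measure.

First, I will revive three independent clones from each set and purify them through single spores, so that leftover parental mycelium cannot supply pigment.

Second, I will do the confirmation I would do for any replacement. That means PCR from the cassette to the chromosome beyond each arm, along with checks that the targeted coding sequence and vector backbone are gone and the neighbouring gene is intact.

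Third, I will inoculate equal amounts of spores into one batch of medium, with the parent alongside. Tyrosine and copper supply affect melanin formation, so those need to match.

Fourth, I will measure supernatant absorbance over several days against a medium blank and adjust for biomass. My eye could easily miss a partial reduction on an old, dark plate.

Finally, I will compare each mutant set with the parent, treating independent clones as the replicates and giving an interval for each difference. If neither set loses colour, I will write that neither gene is individually required under these conditions, within the sensitivity of the assay.

That answers the request. Whether the two cover for each other, or something else makes the pigment, is a further question that would call for a double mutant.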